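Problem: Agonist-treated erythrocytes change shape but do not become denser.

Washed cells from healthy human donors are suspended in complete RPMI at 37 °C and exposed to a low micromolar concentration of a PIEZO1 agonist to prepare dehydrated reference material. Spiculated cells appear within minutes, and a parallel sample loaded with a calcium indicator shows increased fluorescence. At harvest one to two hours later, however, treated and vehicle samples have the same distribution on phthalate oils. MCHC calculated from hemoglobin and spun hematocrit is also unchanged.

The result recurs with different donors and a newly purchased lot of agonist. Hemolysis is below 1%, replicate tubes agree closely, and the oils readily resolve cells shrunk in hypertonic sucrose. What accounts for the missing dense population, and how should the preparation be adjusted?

Most likely the agonist is working, but you are harvesting too early for this medium. In RPMI with Albumax, 1 µM Yoda1 takes about 6 hours to dehydrate cells detectably, whereas 30 minutes is enough in saline with 2 mM calcium. Spiculation and indicator fluorescence do not demonstrate water loss, which requires prolonged KCl efflux driven by the Gardos channel.

The causes of the delay to consider, in order, are:

1. The stimulus is weak. RPMI contains only about 0.4 mM calcium, and serum or Albumax can bind hydrophobic agonists such as Yoda1. A protein-free buffer with more calcium addresses both.
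2. Sodium gain offsets potassium loss. PIEZO1 also admits sodium, so water leaves only as potassium loss pulls ahead.
3. The potassium gradient is inadequate. This is only plausible at high hematocrit, where released potassium accumulates, so keep the suspension dilute.

For the next preparation, wash cells into 140 mM NaCl, 4 mM KCl, 2 mM CaCl2, 1 mM MgCl2, 10 mM HEPES and 10 mM glucose, pH 7.4. Treat at 1 to 2% hematocrit for 30 minutes at 37 °C. For Yoda1, try 1, 5 and 15 µM with matched DMSO.

Onset may vary with agonist, dose and supplement, so run one donor in this buffer and complete RPMI, sampling both at 30 minutes and the RPMI again at 3, 6 and 24 hours, each with vehicle. Early shrinkage only in buffer implicates the medium. Include 1 µM A23187 in buffer as a positive control, and agonist plus 10 µM TRAM-34 to confirm Gardos dependence. Spin directly through the oils at a consistent temperature.

Stop the preparative reaction with calcium-free buffer containing 1 mM EGTA and 0.5% BSA, wash twice, and recheck density and MCHC after the intended holding time. If RPMI is essential, allow 6 to 24 hours and harvest by density, as spicules can fade before cells shrink. To speed it up, try reducing the protein and titrating the agonist first, since added calcium can precipitate with its phosphate.

If the reference only needs to be dense, fall back on 1 to 5 µM valinomycin in low-potassium buffer, which bypasses calcium entry altogether.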